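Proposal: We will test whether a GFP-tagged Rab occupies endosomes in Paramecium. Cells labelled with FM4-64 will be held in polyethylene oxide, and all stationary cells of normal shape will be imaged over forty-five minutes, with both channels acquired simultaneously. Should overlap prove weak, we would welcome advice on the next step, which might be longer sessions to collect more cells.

Review: Vesicle movement between exposures is the obvious worry, but simultaneous acquisition removes it. My concern is that the cells endure a lengthy imposition before being measured. Preparation can change a cell's condition, and the result then partly describes the preparation. T cells digested out of the brain's outer membrane reportedly survive later stimulation poorly, possibly because digestion has already stressed them.

Here the imposition is the mount. In another ciliate, Tetrahymena, apparent multivesicular phagosomes accumulate FM4-64 and grow more common with time under the coverslip, especially in your polymer. Stress may be responsible. If Paramecium makes similar bodies without your Rab, they would lower the dye's overlap and argue falsely against an endosomal location. Longer sessions would aggravate this.

That is only a suspicion in your organism, so first follow one slide in the dye channel. Look for phagosome-sized bodies enclosing smaller vesicles, distinct from ordinary food vacuoles. Compare fresh and old mounts at equal times after labelling. If the bodies build up, replace slides sooner, screen with GFP hidden, and quantify only cells that are free or nearly free of them.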